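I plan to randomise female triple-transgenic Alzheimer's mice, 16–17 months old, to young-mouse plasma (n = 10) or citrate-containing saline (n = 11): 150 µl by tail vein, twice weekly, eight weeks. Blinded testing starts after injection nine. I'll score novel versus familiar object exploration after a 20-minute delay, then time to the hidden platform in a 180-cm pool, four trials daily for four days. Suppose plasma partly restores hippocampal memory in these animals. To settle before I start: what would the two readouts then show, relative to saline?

Let's draw the path from better memory to each number. A mouse that remembers the familiar object spends more of its exploration on the new one. A mouse that learns the platform's position takes a shorter route and arrives sooner. Object recognition at 20 minutes also relies heavily on perirhinal cortex, so it is the less specifically hippocampal readout, but it can reasonably be expected to improve too.

Now suppose plasma also changes activity or anxiety. If we express novel-object time as a fraction of total exploration, a general rise in activity largely cancels, provided the mice explore enough to score. Latency is more exposed, but cutting it from 50 to 35 seconds through speed alone would require swimming about 40% faster. Nothing here suggests so large a change, and both groups receive the same handling, injection volume and citrate exposure. A speed advantage should also appear in the earliest trials. We can check speed, path length and wall-hugging from the same recordings.

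Could the pool be too hard? A 180 cm pool is large for old mice, and sixteen trials is fairly brief training. That would erase the difference if nearly every trial timed out in both groups. With clear cues and guidance to the platform after failures, we would more likely see slow learning, which leaves room for improvement to show.

So we should expect both readouts to favour plasma. Saline mice should explore the objects about equally, while plasma mice prefer the novel one, as a rough illustration 60–65% against 50–55%. In the pool, the groups should start with similar latencies and then separate, with plasma mice finding the platform sooner by days three and four. Because the rescue is partial, we should expect a moderate gap, with performance still short of that of healthy mice.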